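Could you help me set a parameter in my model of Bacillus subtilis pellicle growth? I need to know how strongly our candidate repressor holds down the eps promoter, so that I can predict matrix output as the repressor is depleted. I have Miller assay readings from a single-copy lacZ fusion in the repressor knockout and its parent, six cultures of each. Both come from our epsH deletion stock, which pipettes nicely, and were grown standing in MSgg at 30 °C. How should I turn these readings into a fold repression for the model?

Your readings give the repressor's effect in cells that cannot make the polysaccharide, whereas your model describes cells that can. The shared epsH deletion cancels only if it does not interact with the repressor mutation. Blocking polysaccharide synthesis can produce an apparent twofold repression where intact cells show almost none, and every depletion prediction would inherit that error. More replicates would simply reproduce it.

1. Build the wild type and repressor knockout with all matrix genes intact and the same single-copy fusion. This pair supplies your parameter.
2. Grow them alongside your existing pair, using independent cultures, standing in MSgg at 30 °C. Keep them unshaken, since aeration can change the effect.
3. Collect each pellicle with its liquid, disperse it thoroughly, and read OD600 from the suspension you assay. If clumps remain, cross-check against total protein, because undercounted biomass inflates the stickier strain's activity.
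4. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
5. For the intact pair, subtract the mean log activity of the wild type from that of the knockout. Exponentiate this difference and its confidence limits to get your fold repression. Report the absolute difference in Miller units too.
6. Separately, run a two-way ANOVA on log activity for all four strains. The interaction term compares the two ratios. If they agree within an interval narrow enough for your predictions, the epsH stock is acceptable for this promoter and condition. Otherwise, verify the strains and normalisation and keep the intact value.
7. If the intact ratio is close to one, model no substantial repression of eps, and test other matrix promoters to explain any pellicle phenotype.

The evidence for this distortion comes from one regulator and promoter in another species, and its mechanism is unknown. Step 6 will show whether it affects your strains.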